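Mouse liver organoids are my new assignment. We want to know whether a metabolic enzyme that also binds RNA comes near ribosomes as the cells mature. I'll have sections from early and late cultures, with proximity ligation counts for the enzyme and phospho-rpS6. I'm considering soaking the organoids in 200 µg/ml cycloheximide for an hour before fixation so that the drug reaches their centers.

Dots form where both antibodies bind close together, so my counts depend on target abundance and accessibility as well as proximity. That soak, like emetine, reduces one RNA-binding protein's signal in HeLa cells, while 15 minutes at 100 µg/ml preserves it. Organoids may differ, so I'll include drug-free cultures and background controls at both ages. Claiming release would require measuring the enzyme and phospho-rpS6 and running a sucrose gradient. If stabilization is needed, I'll use the short exposure, provided it matches drug-free counts at each age. Otherwise, I'll leave it out.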